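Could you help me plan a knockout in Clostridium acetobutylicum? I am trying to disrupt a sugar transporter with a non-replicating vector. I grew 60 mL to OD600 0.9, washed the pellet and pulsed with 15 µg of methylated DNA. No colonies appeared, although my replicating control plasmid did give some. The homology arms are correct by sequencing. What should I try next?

Start with much younger cells. Integration is rare, so a preparation that accepts your control can still be far too inefficient. Grow 320 mL, stop at OD600 0.2–0.25, wash twice in ice-cold anaerobic sucrose-phosphate buffer and resuspend in 1.6 mL. Add DMSO to 10%, which reportedly also lets you freeze spare cells. Efficiency may rise by orders of magnitude, but even then expect only ten or twenty integrants. Not every lab sees the benefit, so confirm that your control gives more colonies per microgram before spending more knockout DNA.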